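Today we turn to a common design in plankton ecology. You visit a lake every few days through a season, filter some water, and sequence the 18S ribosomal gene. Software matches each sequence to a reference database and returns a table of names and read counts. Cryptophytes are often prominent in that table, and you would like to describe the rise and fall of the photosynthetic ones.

Those names arise from sequence resemblance. Each read is placed near its known relatives, and nothing in that process inspects a chloroplast. Cryptophytes lacking plastids can therefore apparently land beside Cryptomonas or Plagioselmis. Strike out the recognized heterotrophs, CRY1 and Goniomonas, and these others remain. When they are abundant, you see a bloom in the reads while the phototrophs are still scarce.

So the curve has to come from the microscope. Fix cells whenever you collect DNA. Light up the cryptophytes with a general probe, using the amplified hybridization method CARD-FISH, stain nuclei with DAPI, and ask of each labeled cell whether a chloroplast fluoresces inside it. Include known phototrophs to show that fluorescence survives handling. Take plastid-bearing cryptophytes as a fraction of all eukaryotes, multiply by eukaryotes per milliliter, and plot that through time at each depth, with pigments and reads alongside.

We do not yet know how widespread the problem is. To find out for your lake, count the plastid-free positives all season and subtract a separate CRY1 count.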